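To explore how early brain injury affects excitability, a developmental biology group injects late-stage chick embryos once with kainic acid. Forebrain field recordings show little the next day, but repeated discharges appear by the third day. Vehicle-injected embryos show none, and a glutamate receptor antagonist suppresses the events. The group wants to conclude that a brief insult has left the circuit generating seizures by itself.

**1. What has the group assumed without testing?**

It has assumed that one injection means brief exposure. Larval zebrafish can retain most of their peak head kainate for several days. That does not establish what chick embryos do, so clearance must be measured here.

**2. Why don't the delay and the antagonist settle the question?**

An injured or maturing brain might begin responding to drug that was present all along. Glutamate antagonists suppress both drug-driven and spontaneous seizures.

**3. Which experiment would justify the conclusion?**

Sample heads from parallel injected and vehicle embryos in four independent batches at 15 minutes, two hours, and daily through the last recording. Quantify kainate by liquid chromatography with tandem mass spectrometry, using an internal standard and linear calibration. Calculate retention as the mean at each time divided by the peak mean, and overlay daily seizure activity. Discharges that outlast all but negligible drug support lasting change. While drug remains, their cause is unresolved, since head content does not reveal the concentration at receptors.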